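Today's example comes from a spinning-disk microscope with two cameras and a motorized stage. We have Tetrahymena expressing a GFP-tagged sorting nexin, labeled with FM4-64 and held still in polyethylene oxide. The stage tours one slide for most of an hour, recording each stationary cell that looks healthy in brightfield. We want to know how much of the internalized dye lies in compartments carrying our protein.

Before you score any cell, look through its whole depth in the dye channel, and keep it only if it has few or no large bodies containing smaller vesicles. Immobilized Tetrahymena can develop these apparent multivesicular phagosomes, possibly from stress. They collect FM4-64 and become more common with time under the coverslip, especially in polyethylene oxide. A healthy brightfield appearance does not rule them out.

If they lack our protein and hold a fraction f of the measured dye, the dye's overlap score is multiplied by 1 − f. Half the dye means half the score. If they carry the protein or autofluoresce, the score could rise. Those are predictions, because the artifact has only been described qualitatively.

So how should we run the session? First, use the lowest induction that shows a pattern, and reduce food vacuole autofluorescence with two hours in 0.2% yeast extract and 0.003% iron EDTA. Second, label with 5 µM FM4-64 for five minutes, pellet, resuspend, and mix 1:1 with 6% polyethylene oxide (900 kDa) just before mounting.

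Third, watch a pilot slide. Learn to tell these bodies from ordinary food vacuoles and normal posterior endosome clumps, fix your rejection rule, and note when affected cells become common. Fourth, replace slides before that age, even if the stage hasn't finished its tour.

Fifth, and above all, screen every cell with GFP hidden, so that overlap cannot sway you. Drop affected cells entirely, since their other trafficking may be disturbed, and log rejections and slide age. Sixth, capture single planes on both cameras simultaneously and threshold each channel separately. For each, divide summed intensity in the pixels shared by both masks by summed intensity in its own mask.

Finally, plot overlap and rejection rate against slide age. If overlap drifts, compare fresh and older mounts at equal times after labeling. Check untagged cells too, because bodies present immediately in only your strain may be a real phenotype.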